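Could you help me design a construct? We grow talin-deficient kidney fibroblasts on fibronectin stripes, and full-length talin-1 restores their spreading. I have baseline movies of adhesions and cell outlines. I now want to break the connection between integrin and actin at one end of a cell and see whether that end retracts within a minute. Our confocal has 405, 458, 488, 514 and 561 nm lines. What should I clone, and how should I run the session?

Build talin as two chains joined by AsLOV2 V416L and Zdk2. Although noncovalent, this pair carries talin-scale forces for minutes in the dark and opens under dim blue light. A covalent PhoCl or PhoCl2c insert looks safer, but tension does not guarantee fast release. In talin, even a few hundred times more intense light can leave cells spread while risking damage. The reason is unknown, and other proteins may differ.

1. Split talin-1 after residue 447. Clone head–mCherry–AsLOV2 and Zdk2–YPet–rod separately.

2. Use V416L, which rebinds roughly three times more slowly than wild type, so fewer links reform between pulses. Avoid fast-rebinding I427T. If you need recovery, wild type lets partly lit cells respread in about half an hour, but only some cells will collapse.

3. Express the chains together and singly in your null cells. Only the combination should restore spreading in darkness.

4. Record a baseline at 514 and 561 nm. Leave 488 nm off, because it opens the pair.

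5. Pulse one end repeatedly at 458 nm, beginning near 3 mW/cm² with four scan iterations. If little happens, shorten the intervals, staying below exposures that disturb controls.

6. Give identical light to a control whose AsLOV2 combines C450A, L514K, G528A, L531E and N538E. It should not respond.

7. Follow both colors and divide cell area by its baseline. Expect the rod to slide inward, the head to stay, and the lit end to collapse within tens of seconds. Adhesions at the other end should persist.

Before reading a mild response as a dispensable linkage, try applied stress and reconsider the split position. This approach has been established for only two proteins in cultured cells, and it may not suit permanent severing or sustained loads near 20 pN.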